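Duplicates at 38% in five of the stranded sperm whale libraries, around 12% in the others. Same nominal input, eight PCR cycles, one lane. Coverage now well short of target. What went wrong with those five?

Most likely those five had less usable DNA than the nominal input suggests. Degraded or damaged DNA from stranded animals converts poorly, so the same eight cycles amplify fewer distinct molecules. The other candidates are overestimated input, especially by NanoDrop, and losses during ligation or cleanup. The shared lane makes a sequencing fault less likely.

Compare their extract traces, Qubit readings and library yields before pooling with those of the good samples. Smeared extracts point to degradation, and low Qubit readings to overestimated input. Intact, correctly measured DNA with poor yield suggests inhibitors or bead losses, particularly if the five were prepared together. Also check read counts: if they got many more reads, downsample before comparing duplicates.

I'd remake the five with two to four times the input, measured by Qubit, and fewer cycles if yield allows. For degraded extracts, reduce fragmentation, add a DNA repair step and avoid tight size selection. For oily or discoloured ones, do an extra cleanup first. If the DNA is very poor, re-extract from skin with the blubber trimmed away, or use a single-stranded prep.

Keep the existing reads and merge them with the new ones, marking duplicates per library. Resequencing the old libraries gives diminishing returns, so run preseq before paying for that.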